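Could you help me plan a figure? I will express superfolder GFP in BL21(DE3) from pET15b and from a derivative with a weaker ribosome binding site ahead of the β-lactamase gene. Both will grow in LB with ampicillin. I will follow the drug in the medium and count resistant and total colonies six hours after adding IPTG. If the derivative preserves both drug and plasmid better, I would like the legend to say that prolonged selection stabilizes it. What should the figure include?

Include both constructs induced without ampicillin. In your system the drug does last longer with the weaker marker, but the retention gain is essentially the same when you omit it. Either way, expect about half the cells to lack the original plasmid at six hours, while nearly all keep the derivative. Your planned panels cannot reveal this.

Divide resistant colonies by total colonies, using selective agar on which each construct's carriers plate fully. Plot derivative minus original for each broth. If the gains are similar, write that the improvement is independent of selection in the expression culture, and present drug lifetime separately.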